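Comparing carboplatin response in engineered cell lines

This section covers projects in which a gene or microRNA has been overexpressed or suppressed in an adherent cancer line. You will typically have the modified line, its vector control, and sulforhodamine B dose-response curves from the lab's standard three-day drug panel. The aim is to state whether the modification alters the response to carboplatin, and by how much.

Test a longer exposure before calling sensitivity unchanged. Curves that coincide at 72 hours can hide resistance as large as an order of magnitude, probably because carboplatin damages DNA slowly and doomed cells still contribute protein. Close replicates share this bias, and another drug's shift cannot validate carboplatin's timing.

1. **Run 72-hour and 120-hour exposures in parallel.** This is the step that matters most, since it gives delayed death time to show. Include matched vector controls in at least three independent experiments.
2. **Try 2,500 to 5,000 cells per well in 96-well plates.** Untreated wells must grow until the last readout to remain a fair reference. Fix an extra plate at dosing to record the starting signal.
3. **Add lower doses.** Longer exposure usually reduces the IC50.
4. **Normalize each line to its own untreated wells at each time.** This accounts for differing baseline signals. Fold resistance is IC50(modified)/IC50(control). Compute a confidence interval on the per-experiment log ratios and back-transform it.
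5. **Compare growth-corrected curves.** Unequal growth can mimic resistance. Use GR = 2^[log(T/T0)/log(U/T0)] − 1, where T is the treated signal, U the untreated signal and T0 the starting signal.
6. **Confirm any ratio that changes with time.** Protein alone does not establish death, so examine late PARP and caspase-3 cleavage, or test lasting survival by colony formation after washout. An arm washed at 72 hours and read at 120 helps distinguish longer exposure from later readout.
7. **Attach the duration to every result.** If you have only early data, say that longer exposures were not tested. If both times show overlap, report no detectable effect across those durations.

The evidence for masking is limited to one cell line, and 120 hours may not suit yours. Some differences do appear by 72 hours, so prioritize this procedure when a conclusion rests on an early negative.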